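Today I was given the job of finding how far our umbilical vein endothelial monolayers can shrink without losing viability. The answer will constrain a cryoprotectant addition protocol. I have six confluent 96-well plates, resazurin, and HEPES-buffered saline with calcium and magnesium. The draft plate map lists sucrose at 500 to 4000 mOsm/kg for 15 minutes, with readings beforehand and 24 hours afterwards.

That map assumes sugar only removes water. Yet sucrose can hurt attached endothelium more than NaCl at the same nominal osmolality, so I could underestimate tolerance. Reports conflict, which means checking our cells directly.

I will give half of each plate to a matching NaCl series, confirm both by osmometry, and compare after-to-before signals against equally washed isotonic wells. Overlapping curves would point to shrinkage. If they separate, I will recheck osmolalities and look for detachment. My limit goes below where the worse curve starts falling, pending confirmation with the full protocol.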